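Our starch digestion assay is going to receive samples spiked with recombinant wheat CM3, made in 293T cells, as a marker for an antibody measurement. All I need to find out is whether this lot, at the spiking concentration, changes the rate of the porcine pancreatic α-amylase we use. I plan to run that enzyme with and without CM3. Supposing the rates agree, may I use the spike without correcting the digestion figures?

Yes, provided the agreement is within the precision I need. I do recall that CM3 from 293T cells inhibits neither commercial α-amylase nor trypsin, although it inhibits α-glucosidase. That causes trouble when someone uses amylase inhibition to compare batches or storage conditions, because intact and damaged protein then look alike.

My question, though, concerns the effect of this lot on this particular enzyme. An absence of inhibition answers it directly. Whether the explanation is missing partner subunits, the enzyme source or something else, the rate in our tubes would be unaffected all the same. A folding spectrum wouldn't alter my decision, and α-glucosidase couldn't stand in for the amylase we actually use.

I'll run replicate reactions under our normal digestion conditions, with CM3 at the spiking level and somewhat above it. Matched buffer will provide the reference, and a known amylase inhibitor will show that I can detect slowing. If that control works and the CM3 rates fall within our usual tolerance, I'll use the spike with no correction.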